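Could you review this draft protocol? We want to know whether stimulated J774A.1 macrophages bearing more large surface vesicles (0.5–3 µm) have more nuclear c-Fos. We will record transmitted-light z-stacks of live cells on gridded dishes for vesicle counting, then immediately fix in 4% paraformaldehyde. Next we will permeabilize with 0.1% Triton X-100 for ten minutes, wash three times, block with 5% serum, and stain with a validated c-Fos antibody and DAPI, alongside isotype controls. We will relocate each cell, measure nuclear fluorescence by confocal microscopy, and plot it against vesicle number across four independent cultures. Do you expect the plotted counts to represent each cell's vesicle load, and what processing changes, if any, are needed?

The vesicle count comes from refractive contrast in living cells, so the first consideration is what can affect that image. Paraformaldehyde can induce membrane blebs, while Triton and washing can dissolve or detach real vesicles. Either would corrupt a count made after staining, but here the stacks are recorded before any of these steps. A cell that later loses every vesicle keeps its recorded count, and the grid links that count to its nucleus.

Other structures can produce round outlines in transmitted light. Stimulated macrophages contain macropinosomes and lipid droplets of similar size, and ruffles can resemble vesicles in a single plane. The z-stacks largely address this, because a surface vesicle can be followed through focus as a rounded body protruding from the cell, whereas a ruffle continues as a sheet and an inclusion lies within the cytoplasm. The distinction weakens near 0.5 µm, where objects are smaller than the axial resolution, particularly above or beneath the thick cell body. Some small vesicles will therefore be unscorable, which should lower absolute counts more than it disturbs the ranking of lightly and heavily laden cells.

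On the other axis, nuclear fluorescence could reflect nonspecific binding or overlying cytoplasm as well as c-Fos. Macrophage Fc receptors make the former plausible, but serum blocking reduces it and the isotype controls would reveal it. Confocal sectioning within a DAPI outline limits the latter. Immediate fixation leaves little time for c-Fos to change after counting, and Triton provides the nuclear access the antibody needs. A gentler detergent could compromise that access merely to preserve vesicles already recorded. The four cultures allow the relationship to be checked within each independent replicate.

The plotted counts should therefore reasonably represent each cell's visible surface vesicle load just before fixation, with some undercounting at the smallest sizes. Staining poses no risk to those counts, and the protocol can proceed without processing changes.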